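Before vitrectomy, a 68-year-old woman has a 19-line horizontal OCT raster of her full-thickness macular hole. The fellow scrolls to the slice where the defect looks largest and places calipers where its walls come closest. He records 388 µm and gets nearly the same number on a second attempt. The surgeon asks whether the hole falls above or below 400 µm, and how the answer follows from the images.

Start with how a slice cuts the hole. Model the waist, seen from the front, as an ellipse with long diameter A and short diameter B. The minimum linear diameter is A, the narrowest gap over depth in the widest meridian.

A central cut at angle θ to the long axis has length

c = 1 / √(cos²θ/A² + sin²θ/B²).

Thus c cannot exceed A, and moving the cut off center shortens it further. If A is 440 µm, B is 300 µm and θ is 30°, c is about 388 µm, however often it is remeasured. Such tilts are ordinary, since only about a quarter of holes are widest near the horizontal.

Recovering A requires varying θ. Center about 24 radial sections on the hole, select the widest in the 1:1 µm display, and measure its waist parallel to the pigment epithelium.

Without a rescan, add 45 to 50 µm and report "388 µm, horizontal raster, probably above 400 µm." This correction is thinly validated and varies widely between eyes, so check it against paired scans on your machine.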